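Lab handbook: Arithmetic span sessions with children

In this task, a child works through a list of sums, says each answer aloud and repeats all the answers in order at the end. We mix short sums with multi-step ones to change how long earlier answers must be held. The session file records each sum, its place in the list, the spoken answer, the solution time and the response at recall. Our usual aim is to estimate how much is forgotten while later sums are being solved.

1. Choose each sum's length independently of those after it, and vary the number of long sums per list. This matters most because children recall multi-step answers worse, even though retention begins only once the sum is solved. A fixed mix gives the easier, short-sum answers the longer waits, so a simple comparison of delays understates or reverses forgetting. It also prevents you from separating preceding, own and subsequent lengths.

2. Counterbalance list orders across sessions. Children can improve substantially on retesting, and order effects may change too.

3. Score recall against the child's spoken answer. Otherwise, calculation slips count as memory failures.

4. Tabulate accuracy by position, own sum length and number of later long sums. Compare delays only where position and own length both match, and discard unmatched contrasts. Balancing positions or answer values alone leaves a bias of roughly the long-sum cost times the difference between delay conditions in their share of long-sum answers.

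5. Fit logit(probability correct) = child intercept + position + session + b × own sum is long + d × later long sums, with position categorical. This gives the own-sum cost, b, separately from forgetting, d. Substitute measured subsequent solution time for the count if you need a rate per second.

6. Refit without b. A d that moves toward zero or becomes positive suggests that the cost was masking forgetting.

7. Check whether wrong recalls match intermediate totals more often than equally close numbers. Competition from those totals is a plausible but untested explanation of the cost.

8. Inspect estimates by position and session before pooling, since the delay effect may not hold throughout.

9. Report d as time and interference combined, because long sums add both. Estimate b afresh in each project, as it may not carry over to adults, sentence tasks or processing without intermediate results.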